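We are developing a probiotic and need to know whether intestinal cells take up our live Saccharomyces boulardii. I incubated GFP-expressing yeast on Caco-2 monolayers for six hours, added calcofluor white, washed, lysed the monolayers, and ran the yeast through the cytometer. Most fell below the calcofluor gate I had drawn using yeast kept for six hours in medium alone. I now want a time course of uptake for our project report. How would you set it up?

Decide whether each yeast is inside by its position in a confocal z-stack, with the host membrane labeled. Hold back the flow percentage until you have done that.

Your gate assumes that yeast lying on Caco-2 cells stain like yeast kept alone. Aspergillus conidia on airway epithelium can stain weakly while still outside, enough to make negligible uptake look nearly complete. Matching incubation times does not help, and correction formulas inherit the same faulty reference. That evidence is narrow and may not extend to your yeast, so check directly.

1. Label all yeast before adding them. Your GFP will serve if it stays visible in every yeast after fixation. Otherwise, prestain with calcofluor. Hold serum constant, since it can reduce staining.
2. Include a very early time point, when uptake should be negligible, and run macrophages as a positive control.
3. At each time, wash, fix, and apply fluorescent wheat germ agglutinin in a separate color at 5 µg/mL for 30 minutes.
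4. Image the whole depth of the monolayer. One plane can make a surface yeast appear internal.
5. In orthogonal views, accept only yeast lying entirely within the cell boundary.
6. Score 100–200 cell-associated yeast per well, with three wells in each of three independent experiments.
7. Calculate 100 × internal / (internal + surface-bound). This describes the yeast remaining after washing, so do not present it as a share of the dose.

To test your original assay, add calcofluor to live cocultures that were not prestained and see whether plainly external yeast are bright. Return to flow only if they are, the populations separate, and the percentages agree with parallel stacks, including the early sample. An antibody against external yeast needs the same checks.

If you add uptake inhibitors, first test them on yeast alone with a metabolic dye such as FUN-1, using the untagged strain, because they may affect the fungus itself.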